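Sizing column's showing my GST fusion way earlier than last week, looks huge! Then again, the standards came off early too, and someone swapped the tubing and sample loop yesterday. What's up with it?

It's most likely the plumbing, since your standards moved too. Shorter or narrower tubing reduces the volume between injector and detector, and a smaller loop also brings peaks forward, so last week's calibration will make everything look too big.

Overlay the old and new runs. If the standards and your fusion all moved by about the same volume, the protein is fine. Recalibrate with standards run on the current setup, using the same loop, injection volume and flow rate as for your sample. Remember that GST dimerises, so expect at least twice the monomer mass.

If the shift is more than the tubing and loop could explain, check that volume is still zeroed at injection and that the method hasn't changed. If it grows for later peaks, check the delivered flow by weighing a few minutes' output, and look for a gap above the bed, which would mean the column has compressed and needs adjusting or repacking.

I'd only suspect aggregation if the fusion moved much further than the standards or now sits in the void. In that case, spin a fresh aliquot hard and rerun it with 1 mM fresh DTT.

Before collecting fractions, update the delay volume if the tubing after the detector changed, or your peak may end up in different tubes from those shown.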